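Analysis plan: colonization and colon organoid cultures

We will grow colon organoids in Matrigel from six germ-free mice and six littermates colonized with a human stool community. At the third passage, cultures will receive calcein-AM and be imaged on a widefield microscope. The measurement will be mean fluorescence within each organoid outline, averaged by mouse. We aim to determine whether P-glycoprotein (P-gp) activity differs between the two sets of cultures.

The primary outcome will be named whole-organoid calcein brightness and will not be converted to an efflux score. Colonized-mouse colon organoids look brighter than germ-free ones, which conventionally implies less P-gp activity, although colonized colon tissue has more P-gp transcripts and staining. The signal requires esterase hydrolysis, which could differ between groups. In addition, Matrigel organoids are usually apical-in, so P-gp pumps into a lumen that lies inside our outline.

Each line will be imaged with and without a saturating dose of a selective P-gp inhibitor, under identical settings. We will calculate the gap, colonized minus germ-free, in each condition. A gap remaining under inhibition will mean that something besides P-gp contributes. Brightening of both groups will not count as validation.

Tissue expression will not substitute for function, since those differences may fade in culture. For a functional answer, our starting point, subject to adjustment, will be inhibitor-sensitive rhodamine 123 transport across organoid-derived monolayers.

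The imaging report will give the brightness difference, state that brightness alone cannot separate hydrolysis from efflux, and record the P-gp activity difference as unknown.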